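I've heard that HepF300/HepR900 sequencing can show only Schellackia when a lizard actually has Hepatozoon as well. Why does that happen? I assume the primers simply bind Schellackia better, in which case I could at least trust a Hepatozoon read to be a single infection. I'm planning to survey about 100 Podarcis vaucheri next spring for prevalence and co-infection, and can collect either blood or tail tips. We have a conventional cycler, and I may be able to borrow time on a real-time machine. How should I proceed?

It does happen: a lizard with both parasites can give a clean trace of just the eimeriorinid, whether Schellackia or Lankesterella. The evidence is a few Podarcis co-infections, so the frequency is uncertain, and the cause hasn't been settled. The primers may prefer eimeriorinid DNA, as you suggest, or the trace may follow whichever parasite contributed more template. In the second case a Hepatozoon read could hide Schellackia, so don't take either read as proof of a single infection.

Book the real-time machine and use it for every lizard. Expect conventional PCR to miss about a quarter of the Hepatozoon infections it would find, a much greater loss than Schellackia reads explain.

1. Collect blood. Tail tips would cost you about a third of your positives, even at equal DNA concentration.

2. Log any eimeriorinid sequence as "eimeriorinid present, Hepatozoon undetermined" until that same extract has been through melt-curve qPCR.

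3. Set up 20 µl JM4_F/JM5_R reactions with 2 µl of DNA at 10 ng/µl. Run plasmid standards of 5 to 500,000 copies, a blank and a known Hepatozoon positive, and cut off at cycle 35.

4. Use your standard to place the Hepatozoon peak, at around 81°C. Look for an added peak roughly 1–2.5°C above it in mixed infections, and verify that by sequencing.

5. Score an eimeriorinid carrier as co-infected only on the Hepatozoon peak or sequence, since the eimeriorinid itself could amplify. If you get neither and the controls are good, enter "not detected". Try a second extract if light infections matter to you, as one will miss some.

If the loan falls through, first try the hemogregarine-specific HEMO primers on the eimeriorinid extracts, with the same controls, and sequence the products. Their ability to recover hidden Hepatozoon is unproven.

Finish by counting your P Hepatozoon positives and U unresolved animals out of N, and report detected prevalence as P/N to (P+U)/N.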